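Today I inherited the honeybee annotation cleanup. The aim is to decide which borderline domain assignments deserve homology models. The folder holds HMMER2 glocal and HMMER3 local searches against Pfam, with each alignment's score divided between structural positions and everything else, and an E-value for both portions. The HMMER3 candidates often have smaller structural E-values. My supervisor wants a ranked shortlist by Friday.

My instinct is to sort everything together, but that would reward HMMER3's mistakes. Its reported wrong-superfamily matches tend to look stronger on structural positions than HMMER2's do. I need to know how unusual each value is among that program's own errors.

So I will search SCOP sequences with our exact settings, map each superfamily to all its models, and call hits to other models negatives. For each program, FPR(t) is the share of reported negatives with structural E ≤ t. I will read off cutoffs at 1%, then repeat for the ratio of structural to remnant E-value.

I anticipate a HMMER3 E-value cutoff two to three orders of magnitude lower. Support for that gap is narrow, so I will test my cutoffs on superfamilies left out of calibration, noting sensitivity and error counts.

For ranking, I will pair unfiltered same-model hits with at least 90% overlap and average (1 − FPR) × model coverage across the two programs. An absent partner contributes zero. Short fragments will sink, which suits homology modelling.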